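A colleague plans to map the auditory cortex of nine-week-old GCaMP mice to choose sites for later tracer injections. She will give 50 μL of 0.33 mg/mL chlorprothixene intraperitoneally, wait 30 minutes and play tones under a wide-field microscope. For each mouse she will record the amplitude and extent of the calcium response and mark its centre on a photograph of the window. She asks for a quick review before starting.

Sound-evoked wide-field calcium responses change little under this dose of chlorprothixene. Trouble arises when they are taken as proof of normal arteriolar dilation, which the drug can severely diminish, or of normal responses in cell bodies. Anyone measuring dilation should compare regimens in their own vessels, since the picture is mixed across laboratories. Her plan, however, needs only the amplitude and extent of the wide-field signal, and the sedative is a reasonable choice for those. She has no need for awake sessions or isoflurane, and should map the mice as planned.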